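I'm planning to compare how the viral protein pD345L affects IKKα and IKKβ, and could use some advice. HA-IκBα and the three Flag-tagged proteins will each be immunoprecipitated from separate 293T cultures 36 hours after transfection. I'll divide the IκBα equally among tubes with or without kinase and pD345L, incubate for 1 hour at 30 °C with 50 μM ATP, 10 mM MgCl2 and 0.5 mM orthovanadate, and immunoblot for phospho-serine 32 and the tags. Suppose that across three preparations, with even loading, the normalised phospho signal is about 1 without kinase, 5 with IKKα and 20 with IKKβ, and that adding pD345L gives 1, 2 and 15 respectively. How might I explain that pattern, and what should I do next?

I picture IκBα arriving from the cell with some phosphate already on serine 32. Every tube receives the same material, so that explains the baseline of 1 but cannot explain the kinase-dependent increases. Since pD345L alone leaves it at 1, a contaminating phosphatase also looks unlikely.

Over the next hour, IκBα meets kinase and accumulates phosphate. Subtracting baseline, I get a fall from 4 to 1 with IKKα, or 75%, and from 19 to 14 with IKKβ, about 26%.

Is unmodified IκBα still available late in that hour? With IKKα it clearly is. With the faster IKKβ it may run short, letting an inhibited reaction catch up. Hiding a full fourfold slowdown would require the uninhibited reaction to be about 99% complete, which is possible, although partial compression seems likelier.

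My reading is that pD345L reduces IκBα phosphorylation by both kinase preparations, proportionally more for IKKα under these conditions, probably by binding the kinases or obstructing substrate access. Next I would sample at 5, 15, 30 and 60 minutes, dilute IKKβ to match IKKα activity, and titrate eluted pD345L against a mock Flag preparation. Comparing initial rates will show whether the preference is intrinsic.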